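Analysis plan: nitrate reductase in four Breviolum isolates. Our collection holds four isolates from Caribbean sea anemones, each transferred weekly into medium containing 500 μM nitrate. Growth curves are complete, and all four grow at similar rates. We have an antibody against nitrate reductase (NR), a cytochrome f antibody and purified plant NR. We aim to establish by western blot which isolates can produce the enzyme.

Isolates will be scored after nitrogen starvation and nitrate resupply. Routine stocks are unsuitable because Breviolum growing steadily on nitrate often contains too little NR to detect, so a capable isolate could be scored negative.

For each isolate, we will save a replete sample and move three exponential cultures into nitrogen-free medium for four days. After sampling this baseline, we will split each among 500 μM nitrate without ammonium, 500 μM ammonium and nitrogen-free medium. Flasks will receive about 150 μmol photons per square metre per second. Cells will be harvested at three and six hours and extracted promptly. These timings rest on few strains, so a pilot will check each isolate for a low baseline and a repeatable rise.

The outcome will be the background-corrected band near 110 kDa divided by cytochrome f near 32 kDa, compared with its own baseline. Every gel will include plant NR, and peptide competition will confirm band identity. Blank stock lanes will count as evidence of neither assay failure nor inability to assimilate nitrate.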